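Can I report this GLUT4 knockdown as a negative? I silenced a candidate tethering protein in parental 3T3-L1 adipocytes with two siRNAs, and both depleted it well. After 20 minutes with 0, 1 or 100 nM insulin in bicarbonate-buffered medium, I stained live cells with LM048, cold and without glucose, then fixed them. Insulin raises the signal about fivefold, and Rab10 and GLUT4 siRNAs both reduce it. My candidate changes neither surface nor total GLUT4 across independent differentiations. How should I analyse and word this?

Yes, you can report it as a negative after the ordinary analysis.

Negative GLUT4 knockdowns need extra work when the readout is an added, tagged transporter. Such reporters can look normal yet respond weakly to gene depletion, so they need comparing with parental cells across a panel of knockdowns. You used parental cells and LM048, which detects endogenous GLUT4. There is no reporter to qualify, and you already have the measurement that would be used to check one.

Analyse it as follows.

1. Subtract staining background and average the technical wells within each differentiation. Treat independent differentiations as your replicates.
2. At each insulin dose, calculate response = knockdown signal / non-targeting signal, using the control from the same experiment. Keep the two siRNAs separate.
3. Give the mean response and its confidence interval, preferably calculated on log ratios. The interval shows how large an effect you can exclude, which a nonsignificant P value does not.
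4. Show all three doses. The 1 nM condition matters because a change in insulin sensitivity can disappear at maximal stimulation.
5. Present surface and total GLUT4 separately, since dividing one by the other can obscure protein loss.
6. Include the depletion measurements and both control knockdowns. GLUT4 siRNA supports the specificity of the stain, while Rab10 siRNA shows that the assay detects a trafficking defect.

If the intervals exclude an effect large enough to matter, write that depletion of the candidate did not detectably alter basal or insulin-stimulated surface levels of endogenous GLUT4 in 3T3-L1 adipocytes under these conditions. If they are wide, add replicates before making that claim.

The usual limits of siRNA still apply. Remaining protein might suffice, or a related tether might compensate. If the gene matters enough to your project, a knockout or combined knockdown is a reasonable follow-up, but neither is needed to report this result.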